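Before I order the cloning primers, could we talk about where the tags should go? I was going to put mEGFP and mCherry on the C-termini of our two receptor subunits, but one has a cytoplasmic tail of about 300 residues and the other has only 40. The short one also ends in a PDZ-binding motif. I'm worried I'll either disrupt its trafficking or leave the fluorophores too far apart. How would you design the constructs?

I'd leave the short subunit's C-terminus free, because a tag there will almost certainly block PDZ binding. Insert the fluorophore within that tail instead, and make two versions of the long subunit.

- For the short subunit, insert mEGFP about 15 to 20 residues after the transmembrane helix, keeping the last 20 or so native residues at the end. Flank it with glycine/serine linkers of 5 to 10 residues, and avoid known trafficking, palmitoylation and phosphorylation sites.
- For the long subunit, make your planned C-terminal mCherry fusion, since a 300-residue tail may fold or coil back within range.
- Also make a version with mCherry in a poorly conserved, disordered stretch about 20 to 50 residues from the membrane, guided by an alignment and AlphaFold. This is the better bet for FRET, which needs this pair within about 7 to 8 nm.

Order primers for both colour orientations. mEGFP and standard mCherry share their terminal residues, so the same primers often work. For lifetime measurements, put the donor on the less abundant subunit.

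Compare surface expression and signalling with the untagged receptor, and check PDZ partner binding by co-immunoprecipitation. Include donor-only and non-interacting membrane protein controls.

If the insertions disrupt function, try tagging both extracellular N-termini after any signal peptide, keeping both fluorophores on the same side of the membrane.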